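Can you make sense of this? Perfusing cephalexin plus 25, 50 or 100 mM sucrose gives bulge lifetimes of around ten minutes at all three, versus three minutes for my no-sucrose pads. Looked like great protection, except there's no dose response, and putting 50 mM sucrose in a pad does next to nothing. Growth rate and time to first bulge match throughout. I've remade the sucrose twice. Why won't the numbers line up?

The likeliest explanation is that you're measuring a difference between perfusion and pads, since even gentle flow can lengthen bulge lifetimes. All your long lifetimes come from flow, and your one comparison within a setup, pads with and without sucrose, shows almost no effect. That is plausible, since 25 to 100 mM is modest next to the 300 to 500 mM typically used to protect spheroplasts. There's no need to remake the sucrose.

The missing control is cephalexin perfused without sucrose, with the same device, flow rate and medium switch. Run it alongside 50 mM, with both pad conditions, using one culture and one batch of medium. About ten minutes without sucrose means the setup is responsible. About three would mean a real effect under flow that has plateaued by 25 mM, and I'd then test 5 and 10 mM.

If it is the setup, matching growth and onset argue against differences in drug delivery or temperature, so I'd consider these causes in order.

- Flow detaches bulges, which then stop growing and persist, because growth drives rupture. Check your longest-lived bulges for a gap or independent movement followed by a plateau in radius. Score detachment as its own outcome, and show lifetimes with and without those bulges. It may explain only part of the delay, so if attached bulges also last longer, reduce or stop the flow and check the causes below.

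- The bulges experience different mechanics. A pad presses them against the coverslip, while a roomy channel lets them expand freely. Look for flattened bulges and compare their size at rupture, then try cells under a pad and in liquid in the same kind of dish.

- The media differ in divalent cations. Magnesium and calcium stabilise the outer membrane and can change bulge survival without altering growth, and agar can contribute or bind ions. Make pads with pure agarose in the actual perfusion medium, and see whether the same added magnesium in both, say 5 mM, closes the gap.

- The imaging or scoring differs. More light can hasten rupture, and bulges are easier to spot early in some setups. Match illumination and frame interval, and rescore a few cells blind.

To test osmotic protection properly, stay in one setup and try 0, 100, 200 and 400 mM over three separate days. Keep tracking elongation, because high sucrose can slow growth. Until then, I wouldn't report the threefold difference as protection.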